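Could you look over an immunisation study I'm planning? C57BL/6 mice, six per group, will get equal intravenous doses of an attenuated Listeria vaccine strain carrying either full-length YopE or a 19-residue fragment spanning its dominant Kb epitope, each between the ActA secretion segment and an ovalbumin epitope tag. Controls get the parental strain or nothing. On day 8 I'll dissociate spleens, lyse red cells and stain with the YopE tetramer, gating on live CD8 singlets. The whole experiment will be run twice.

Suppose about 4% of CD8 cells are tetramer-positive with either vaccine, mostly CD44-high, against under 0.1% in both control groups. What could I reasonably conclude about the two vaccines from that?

The first thing I'd consider is whether the staining could reflect something other than YopE recognition. Listeria activates many CD8 cells, but your parental strain controls for that and gives under 0.1%. It lacks the ovalbumin tag, so ovalbumin-specific cells could in principle be binding the tetramer. That would require extensive cross-reaction between unrelated peptides, however, and sharing Kb is not enough to make that likely.

The tag could also compete with the YopE epitope for presentation or for responding cells' access to dendritic cells. Both constructs carry it, though, and both produce a large YopE response. It might affect the absolute percentage, but there is little reason to think it undermines the comparison of these vaccines as built.

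Finally, the full-length protein and the fragment may differ in secretion, processing or their effect on bacterial persistence, and both might supply enough antigen to approach maximal priming. That would matter if you claimed equal potency per molecule or at lower doses. It doesn't alter what equal inocula achieved on day 8, which is a sensible time near the primary peak.

You could reasonably conclude that both vaccines prime a strong YopE-specific splenic CD8 response, at least fortyfold above controls, with the CD44-high phenotype expected of antigen-experienced cells. The 19-residue fragment is sufficient in this vector, and full-length YopE gives no evident advantage in the frequency of cells recognising this epitope at this dose and time. I'd describe the responses as similar and give the confidence interval for their difference. Effector function, memory, responses to other YopE epitopes and protection would each need their own measurements.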